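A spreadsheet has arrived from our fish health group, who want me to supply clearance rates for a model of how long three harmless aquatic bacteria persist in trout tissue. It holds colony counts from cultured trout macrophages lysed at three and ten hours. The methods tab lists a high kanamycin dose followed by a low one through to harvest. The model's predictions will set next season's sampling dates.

I could calculate each hourly rate as −ln(final count / baseline count) / 7 and finish today. But what would it describe? These macrophages spent seven hours taking in kanamycin, which the fish won't receive. Even a concentration that hardly harms free bacteria can cut intracellular numbers. I could overstate clearance, most of all for the most sensitive species, and the model would carry that error into every sampling date.

I know of no valid factor to subtract, so I need a rerun. I'll request a two-hour kill at the lowest dose shown to eliminate all three species, followed by three warm washes and a baseline lysis. Above all, the remaining wells must then be free of antibiotics. I also want supernatants plated after washing, partway through and at the end, because regrowth outside could make clearance look too slow. Unless those counts are small next to the lysates, we'll need medium changes or a shorter window.

I don't know how large the drug effect is in trout cells. A few wells under the old conditions will show me, but I'll fit only the drug-free counts.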